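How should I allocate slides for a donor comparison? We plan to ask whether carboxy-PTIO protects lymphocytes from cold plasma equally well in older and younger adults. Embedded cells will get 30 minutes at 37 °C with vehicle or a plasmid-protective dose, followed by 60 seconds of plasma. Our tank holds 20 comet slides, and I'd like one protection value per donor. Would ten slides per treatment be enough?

Best answer: Before counting replicates, notice that your protectant only ever appears together with the insult. Any harm done by such an additive is then inseparable from its benefit, and replication just measures the mixture more precisely. You would underestimate protection, and donors whose cells tolerate the compound poorly could look like donors in whom nitric oxide is unimportant.

Despite protecting plasmid, carboxy-PTIO by itself can push lymphocyte comet scores to around 60%, with plasma adding nothing further. Experience in other cells and assays is mixed, so screen it on unexposed lymphocytes from both age groups before booking the full series. If it raises damage above buffer, find a gentler condition that still protects plasmid, or change scavenger.

Then spend sixteen slides on scavenger and vehicle in duplicate, at zero and three exposure times below the assay's ceiling. Use the other four for buffer and a positive control, and run at least three independent experiments.

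Plot raw scores first. Calculate protection as 1 − (S − S₀)/(V − V₀), where S and V are the exposed scavenger and vehicle scores and S₀ and V₀ their unexposed values. Do so only when that donor's two baselines are low and similar, since a high, flat curve would come out as perfect protection.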